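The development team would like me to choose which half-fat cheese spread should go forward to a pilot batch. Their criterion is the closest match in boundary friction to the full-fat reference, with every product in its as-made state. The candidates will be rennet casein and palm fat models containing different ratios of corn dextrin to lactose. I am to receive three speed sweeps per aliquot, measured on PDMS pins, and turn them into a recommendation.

These files will be produced by loading a spread once and sliding over it three times, so sweeps two and three describe material that has been worked. In such spreads the boundary peak is lower and narrower by then, and the half-fat recipes look more alike. The reference drifts too, whereas a recipe with dextrin alone changes less. If I pooled sweeps or dropped the first, a candidate could win by resembling the sheared reference.

I'll request fresh 1 g aliquots on clean surfaces, with sweep numbers retained. I also need a fresh reference aliquot run on used pins after cleaning. If its high initial peak is missing, we'll condition the pins and measure again before choosing.

With running-in excluded, I'll average first sweeps for each recipe and calculate the absolute difference between each candidate's peak and the reference peak, treating gaps within replicate scatter as ties. Since it is unproven that first sweeps predict mouthfeel better, I'll describe this as a friction match. I'll recommend the closest first-sweep match and attach the later sweeps separately.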